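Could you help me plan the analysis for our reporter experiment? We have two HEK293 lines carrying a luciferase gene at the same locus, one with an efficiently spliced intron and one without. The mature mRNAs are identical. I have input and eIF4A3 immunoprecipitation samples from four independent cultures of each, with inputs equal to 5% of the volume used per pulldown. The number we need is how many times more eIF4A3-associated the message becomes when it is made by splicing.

Most people would start by dividing recovery of the spliced reporter by recovery of the intronless one, and that is right here.

Such a ratio misleads when it is presented as enrichment over background, because eIF4A3 can bind intronless RNA too. You are asking what splicing adds to an otherwise identical message, so any binding without the intron properly belongs in your denominator.

1. Treat the RNA with DNase and run no-RT controls to exclude reporter DNA.
2. Amplify both reporters with the same primer pair.
3. Convert each result to percent input using 100 × 0.05 × 2^(Cq_input − Cq_IP). Use each culture's own input, since introns often raise expression.
4. Divide spliced by intronless recovery within each replicate pair.
5. Average the four log2 ratios, calculate a confidence interval, and convert back to fold change.

Report this as the preference for spliced RNA. Intronless binding varies among labs, so if you later want to know whether that reporter is bound at all, check it with IgG and eIF4A3 depletion.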